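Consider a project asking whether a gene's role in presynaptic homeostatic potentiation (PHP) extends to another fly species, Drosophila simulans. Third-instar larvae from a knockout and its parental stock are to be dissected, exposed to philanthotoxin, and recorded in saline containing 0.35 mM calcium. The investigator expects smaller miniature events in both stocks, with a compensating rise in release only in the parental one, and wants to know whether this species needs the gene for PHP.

Record at 1.5 mM calcium as well as 0.35 mM before deciding that the gene is needed. In D. melanogaster larvae, loss of Pi3K68D abolishes PHP in low calcium yet leaves full compensation at the roughly physiological higher level. Induction survives in that mutant, while expression depends on the calcium in the recording bath. Recovery is unusual and is established for one endosomal pathway in that species. In D. simulans it is a possibility to check, because a low-calcium block cannot exclude it.

1. Prepare two batches of HL3 saline that differ only in calcium, each with 10 mm/L-equivalent magnesium, that is, 10 mM.
2. Use two-electrode voltage clamp for both. Clamping avoids nonlinear summation, and changing technique along with calcium would leave the cause of any recovery uncertain.
3. Set up eight groups, covering knockout and parental larvae, at each concentration, with and without philanthotoxin. Start with the melanogaster treatment of 15 μM for 10 minutes, and confirm that miniatures shrink.
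4. For each muscle, divide mean evoked amplitude by mean miniature amplitude to obtain quantal content.
5. Compare treated with untreated muscles of the same stock in the same saline. If miniatures fall to half their size, full compensation gives twice the quantal content.
6. Compare the untreated stocks at each concentration too, since baseline release can be normal in low calcium and reduced in high calcium.
7. If the knockout recovers, add 0.7 and 1.0 mM to locate the transition. Then incubate with philanthotoxin at 0.3 mM, move to 1.5 mM and record at once. Full compensation after this switch points to an expression defect, which should not be assumed from the melanogaster mutant.

State the calcium range in the conclusion. Report a knockout that recovers as having a calcium-sensitive defect, and conclude that the species requires the gene only when PHP fails at both concentrations while the parental stock compensates.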